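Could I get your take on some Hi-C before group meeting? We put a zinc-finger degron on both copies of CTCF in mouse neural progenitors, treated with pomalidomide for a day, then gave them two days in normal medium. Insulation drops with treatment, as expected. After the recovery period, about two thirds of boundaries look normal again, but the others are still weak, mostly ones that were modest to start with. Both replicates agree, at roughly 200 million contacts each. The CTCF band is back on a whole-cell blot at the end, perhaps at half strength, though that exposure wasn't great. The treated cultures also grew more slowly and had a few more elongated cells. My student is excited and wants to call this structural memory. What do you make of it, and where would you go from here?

Incomplete CTCF recovery is my first reading. At half the normal protein level, modest boundaries are the ones you'd expect to lag, so it's too early to claim memory. Slower growth and elongated cells also suggest some differentiation. Both effects would reproduce across replicates.

Before more Hi-C, run a quantitative nuclear CTCF blot against a dilution series of untreated tagged cells. Wash thoroughly, extend recovery to four and seven days, and compare CTCF and RAD21 occupancy at recovered and weak boundaries by calibrated ChIP or CUT&RUN. Check SOX2, GFAP, TUJ1 and EdU, including pomalidomide-treated parental cells.

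If CTCF stays low, compare recovery after the lowest dose that still depletes it. High doses of the related iberdomide can hold back recovery despite a second wash, though pomalidomide may behave differently.

Memory becomes plausible if boundaries stay weak with CTCF fully restored and cell identity unchanged. If sites remain unbound, check their DNA methylation. For group meeting, I'd call it "incomplete recovery of insulation at 48 hours".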